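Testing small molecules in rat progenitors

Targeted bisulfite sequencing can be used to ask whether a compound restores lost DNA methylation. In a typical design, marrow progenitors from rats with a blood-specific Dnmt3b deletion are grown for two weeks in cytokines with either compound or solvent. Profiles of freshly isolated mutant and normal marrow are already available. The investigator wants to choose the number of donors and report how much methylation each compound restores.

Each final reading reflects the methylation the cells started with, whatever their own enzymes changed during growth, and the action of the compound. In mouse progenitors that retain DNMT3A, growth in cytokines alone partly restores hypomethylated regions, probably because DNMT3A expression stays high. These rat cells also retain DNMT3A, so a comparison with fresh marrow could make an inert compound look active. The mouse evidence is limited to two genotypes, few replicates and one culture system, and the rise must be measured anew in rats.

1. Predict the control from the genotype. Allow for a rise wherever DNMT3A is functional, even partly, and expect little movement where it is absent.

2. Define the regions by comparing fresh mutant with fresh normal marrow. Call their means M and W, and score those same regions in every culture.

3. Grow a solvent-only pilot for the entire two weeks in the intended medium. Calculate f = (pilot − M)/(W − M). This step matters most, because it shows how much of the defect remains for a compound to correct.

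4. Set the expected control to C = M + f(W − M). If numbers are needed before the pilot, try f from 0.25 to 0.5 and plan for the top value, remembering that this is a guess borrowed from mouse work.

5. Choose donor numbers for the difference between compound and C, taking W − C as the largest likely effect. With variance and endpoint unchanged, the requirement grows by about 1/(1 − f)². It nearly doubles at 0.25 and quadruples at 0.5.

6. Run solvent controls beside the treated cultures, and use their measured mean to report (treated − C)/(W − C).

7. Include DNMT3A overexpression as a positive control, with its own empty-vector arm. If Dnmt3a-null cells are available, test the compound there too, where anything acting through DNMT3A should fail. Should the null controls gain methylation, inspect read coverage over the deleted exons for signs of cells that escaped deletion.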